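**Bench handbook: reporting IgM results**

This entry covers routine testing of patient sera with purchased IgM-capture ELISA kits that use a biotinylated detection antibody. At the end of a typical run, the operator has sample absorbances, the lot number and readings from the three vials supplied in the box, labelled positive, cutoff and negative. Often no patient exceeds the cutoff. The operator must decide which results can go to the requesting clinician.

Every control in that run came from the box, and the label "positive" does not say what a vial contains. If the positive and cutoff controls are biotinylated IgM, they bind the plate and streptavidin without antigen or detection antibody. They can therefore pass while every infected patient reads negative. Step 2 is the essential safeguard.

1. **Identify the control material.** Consult the insert or supplier. If doubt remains, compare complete wells with wells lacking antigen and detection antibody. Colour in the incomplete wells proves a bypass. We check each product because the problem is established for only one, and nobody knows how widespread it is.

2. **Add independently confirmed, pathogen-specific IgM-positive serum and negative serum to every run.** Release no negatives unless that positive reads positive. Use a consistently weak one, because strong sera stay positive through partial reagent failure. This remains useful with serum-based kit controls, since a valid run can still be insensitive.

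3. **Qualify each kit or lot before use.** Run 8 to 10 known sera, from negative through weak to strong, beside the current lot if possible. Compare twofold dilution endpoints to find subtler differences. This catches poor lots early but is too small a panel to estimate sensitivity.

4. **Plot the independent positive's absorbance and ratio to cutoff by run and lot.** Draw limits three standard deviations either side of the mean of repeated good runs, so that deterioration becomes visible.

5. **Mark negatives as unverified when no well demonstrates the complete reaction.** Repeat with known positives, use another validated assay or refer them. Exclude them from prevalence figures meanwhile, because failed plates resemble truly negative ones, tight duplicates included.

6. **Trace failures by substituting one working-lot reagent at a time.** Recovery of the known positive identifies the fault. Never report from mixed-lot runs. Notify the manufacturer, repeat affected specimens and revalidate after component changes.

Early sampling and cross-reaction with related viruses need separate consideration.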